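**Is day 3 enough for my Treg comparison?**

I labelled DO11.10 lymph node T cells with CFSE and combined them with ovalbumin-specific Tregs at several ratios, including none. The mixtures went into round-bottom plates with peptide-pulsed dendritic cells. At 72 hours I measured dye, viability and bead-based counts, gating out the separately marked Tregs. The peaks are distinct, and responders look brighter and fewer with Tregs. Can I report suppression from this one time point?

**Best answer**

A hasty verdict of "inconclusive, because it is only day 3" would throw away a valid result. That objection belongs to draining nodes taken from living animals. There, divided responders move on to the spleen and tissues, and antigen-specific Tregs appear to keep them in the node. One harvest can then make suppression resemble enhancement, so several organs must be counted on consecutive days.

Your cells spent the assay in plates. No daughter cell could emigrate, and each well gives you the whole surviving population.

Go ahead with the standard analysis. Gate live responders, locate generation zero with an unstimulated sample, and obtain the number of cells Nᵢ in each generation i. Calculate the expansion index, ΣNᵢ/Σ(Nᵢ/2ⁱ), for every well. Plot that index and the absolute responder count against the Treg ratio, with the Treg-free wells as your reference.

If viability is comparable and the difference holds across independent preparations, fewer responders with less CFSE dilution support suppression. Report it as suppression of proliferation in culture at 72 hours.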